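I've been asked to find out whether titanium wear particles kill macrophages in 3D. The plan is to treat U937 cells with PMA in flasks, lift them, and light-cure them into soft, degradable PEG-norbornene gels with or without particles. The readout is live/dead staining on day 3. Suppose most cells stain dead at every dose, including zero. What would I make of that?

First I'd cast about three particle-free gels with flask-made macrophages, and three with monocytes that get their PMA afterward, starting at 200 nM for 72 hours. Death at zero dose can't come from titanium, but it needn't mean the gel is unusable either. THP-1 macrophages made on plastic can survive poorly in this kind of gel, while THP-1 monocytes differentiated inside it stay highly viable. For U937 that is only a risk, and labs get different results, so I need my own comparison.

I'd measure viability before casting and on days 1 and 3, and replate some lifted macrophages. If those die too, my harvest or PMA treatment needs work. If both sets of gels fail, I'd troubleshoot the gel and cure. If only the embedded flask-made macrophages die, order matters here, though I still wouldn't know why.

In that case I'll cast monocytes, confirm CD11b and CD68 on cells from spare gels against untreated and flask-differentiated controls, and repeat the particle series. I'll conclude nothing about titanium until the zero-dose gels are healthy.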